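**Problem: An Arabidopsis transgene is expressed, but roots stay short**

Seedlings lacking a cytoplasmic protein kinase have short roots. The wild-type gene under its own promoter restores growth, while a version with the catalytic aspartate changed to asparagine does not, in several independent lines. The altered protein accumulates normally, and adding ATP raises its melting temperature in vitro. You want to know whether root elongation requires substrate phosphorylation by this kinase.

**Possible causes:** Either roots need catalysis, or the substitution has also disturbed a conformation needed for something else. Abundance and a thermal shift cannot separate these. In mammalian PKCα, D463N and D463H are both inactive, primed and stabilized by nucleotide. Yet the first loses over 1,000-fold in ATP affinity and behaves abnormally, while the second loses roughly 100-fold and resembles or exaggerates wild type.

**Remedy:**

1. Make at least one more substitution, preferably several, and confirm inactivity. This matters most. Choose among them by measurement, as histidine may not suit your kinase.
2. Determine Kd for ATP and ADP, including wild type. For thermophoresis, combine 50–100 nM labeled full-length protein with 10 mM MgCl₂ and a twofold nucleotide series starting in the millimolar range. Record unsaturated curves as lower bounds.
3. Convert Kd to approximate occupancy with [ATP]/([ATP] + Kd), which omits ADP competition. At an assumed 1 mM ATP, a Kd of 0.25 mM gives 80%, and 4 mM gives 20%.
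4. Examine the kinase's usual regulation in seedlings, such as turnover and fractionation after stimulation. Rely most on the variant nearest wild type.
5. Measure roots for every variant beside wild-type and empty-vector lines, selecting for equal protein abundance.

**Reading the outcome:** Long roots with any inactive variant mean catalysis is dispensable under those conditions, though growth beyond wild type at native expression warns of a bypass. Short roots with all variants, including a normally regulated one, favor a catalytic requirement. Follow up with acute inhibition if available, noting that ATP competitors affect conformation too. With just the present allele, report both possible causes.

**Caution:** The PKCα precedent rests largely on one cell line, and results elsewhere are mixed. Steps 2 and 4 test whether it applies to your plant.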